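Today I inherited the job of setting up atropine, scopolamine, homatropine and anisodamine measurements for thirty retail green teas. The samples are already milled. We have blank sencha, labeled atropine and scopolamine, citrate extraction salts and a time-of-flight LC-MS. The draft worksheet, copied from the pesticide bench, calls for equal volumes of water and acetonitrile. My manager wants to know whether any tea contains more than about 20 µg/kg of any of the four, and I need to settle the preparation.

First I should ask where the alkaloids will end up. A base's uncharged fraction is 1/(1 + 10^(pKa − pH)). With citrate at pH 5 to 5.5, atropine (pKa about 9.8) and scopolamine (about 7.6) are over 99% charged. The worksheet's water would form a layer that probably retains them, and it may draw out more suppressing compounds too. I would expect markedly smaller peaks, so I will start without it.

1. I will weigh 2.5 g of dry powder and add the labeled standards.
2. I will add 20 mL of acetonitrile, vortex for one minute and shake for 30 minutes, although anisodamine may gain nothing from the shaking.
3. Next comes about 1.6 g of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate, mixed 4:1:1:0.5.
4. I will vortex for another minute and centrifuge for five minutes at about 3,600 × g.
5. I will clean 6 mL with 150 mg of primary secondary amine sorbent and 900 mg of magnesium sulfate, then centrifuge.
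6. Finally, I will evaporate 5 mL under nitrogen at 40 °C, take it up in 250 µL of methanol and filter it for injection.

The evidence against water is slim, so the sencha goes first, dry and hydrated, with the same acetonitrile volume. For each version I need raw areas from a blank spiked before extraction (A), a blank spiked afterward (B) and an equivalent solvent standard (C). A/B is absolute recovery, and B/C below one indicates suppression. I cannot choose from corrected recoveries, which can sit near 100% when the label is lost along with the analyte. I will hydrate only if the raw areas justify it.

Spikes may also extract more easily than alkaloids inside weed fragments. Before reporting, I will check a contaminated or reference tea against acidified aqueous methanol extraction and confirm that all four quantification limits fall below 20 µg/kg.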